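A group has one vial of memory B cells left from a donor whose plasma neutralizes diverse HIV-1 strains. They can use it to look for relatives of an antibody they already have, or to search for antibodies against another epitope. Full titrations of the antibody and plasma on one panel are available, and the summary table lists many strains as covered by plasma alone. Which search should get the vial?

The choice depends on whether those strains really escape the antibody. Suppose only T percent of a strain's particles are susceptible, and concentration c blocks a fraction 1/[1 + (m/c)^h] of them, with midpoint m and slope h. Observed inhibition is then

y = T/[1 + (m/c)^h].

Rearranging gives c = m × [y/(T − y)]^(1/h). For y = 50, no finite solution exists unless T exceeds 50. A recognized strain can therefore appear resistant, creating a false need for a second specificity.

Fit T freely. If several plateaus lie near or below 50, substitute y = 20 throughout:

IC20 = m × [20/(T − 20)]^(1/h).

Count only reproducible, dose-dependent crossings within the tested range. An irrelevant antibody must yield none, and weak antibodies must remain narrow. Correlate IC20 with plasma ID50 by rank, tying resistant strains as least potent.

Matching coverage and a strong negative correlation favor searching for relatives, especially if the antibody's escape mutants also resist plasma. Stronger relatives are plausible but not guaranteed. Substantial plasma coverage still unexplained at IC20 favors trying another epitope.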